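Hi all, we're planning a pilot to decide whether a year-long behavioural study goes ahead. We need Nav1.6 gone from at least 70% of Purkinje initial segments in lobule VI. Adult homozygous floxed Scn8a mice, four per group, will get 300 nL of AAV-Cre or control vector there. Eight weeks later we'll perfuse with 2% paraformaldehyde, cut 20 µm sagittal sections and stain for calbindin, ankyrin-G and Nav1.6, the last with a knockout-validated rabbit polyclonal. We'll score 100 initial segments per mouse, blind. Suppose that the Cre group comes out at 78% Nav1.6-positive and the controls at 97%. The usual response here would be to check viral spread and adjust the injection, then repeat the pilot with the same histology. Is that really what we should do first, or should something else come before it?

Going from 97% to 78% positive means we have cleared about a fifth of the initial segments, far short of the target. Could the stain be misleading us? The antibody is knockout-validated, and 97% in controls shows that the light fixation allows detection. Calbindin and ankyrin-G identify the segments independently of Nav1.6, and scoring is blind. Sampling noise with four mice is also unlikely to explain a gap this large.

Poor coverage is plausible, since 300 nL may reach only part of a folded lobule. But our readout doesn't tell us which cells received Cre, and deleting a gene doesn't remove protein already made. Eight weeks would be ample for most proteins. Here, though, we have channels anchored in a very stable scaffold in adult neurons that never divide, and we have no measure of their turnover in these cells. With positive or negative scoring, a segment that has lost much of its Nav1.6 can still count as positive. So there is a real risk that delivery worked and the protein has not yet cleared.

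Those explanations call for different repeats. If few cells received Cre, we need a better injection. If most did but still hold Nav1.6, changing the injection and waiting another eight weeks could give us the same result and sink a workable study. Looking at overall spread won't fully separate them, because virus within the lobule need not be in the Purkinje cells we scored.

Before changing the injection, we should therefore stain spare pilot sections for Cre alongside Nav1.6 and the identifying markers, and compare Nav1.6 intensity at the initial segments of Cre-positive cells, Cre-negative neighbours and controls. If Cre-positive cells are scarce but devoid of Nav1.6, we adjust delivery. If they retain a reduced signal, we test a longer interval, and if their signal is undiminished, we question recombination. We can be confident this check belongs first, although we can't yet say which result it will give.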